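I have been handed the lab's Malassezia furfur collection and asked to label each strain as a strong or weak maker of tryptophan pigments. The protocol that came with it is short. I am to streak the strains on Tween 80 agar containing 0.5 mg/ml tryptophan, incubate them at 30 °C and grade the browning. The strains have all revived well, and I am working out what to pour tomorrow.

What catches my eye is Tween 80 agar paired with so little tryptophan. Some good producers barely brown on that combination. Making tryptophan the nitrogen source is insufficient, since strains also respond to carbon and inorganic sulfur. This agar has no added sulfur, although that explanation remains unproven. I will pour mDixon without peptone instead, and grade each strain against a plate lacking tryptophan. Whatever stays pale goes onto a second base of glucose, salts and lipids with magnesium sulfate. If it browns there, I will label it medium-dependent.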